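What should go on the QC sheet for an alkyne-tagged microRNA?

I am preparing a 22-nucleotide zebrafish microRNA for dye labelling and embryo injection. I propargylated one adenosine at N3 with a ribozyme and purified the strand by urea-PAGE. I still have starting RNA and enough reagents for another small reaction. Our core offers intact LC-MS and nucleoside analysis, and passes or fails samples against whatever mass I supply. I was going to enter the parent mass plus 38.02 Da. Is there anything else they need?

Change that entry to parent plus 28.03 Da, or they are likely to fail a good sample.

An alkyl group on N3 makes C2 electrophilic. Water attacks there and opens the six-membered ring, and the resulting formamide then loses its formyl group. After a denaturing gel, the propargyl adduct appears to be essentially all in this final form, a stable aminoimidazole. Here is how I would arrange the QC.

1. Give the core three shifts. For an alkyl increment Δ, these are Δ, Δ + 18.01 and Δ − 9.98 Da. Yours come to +38.02 for the intact ring, +56.03 for the formamide and +28.03 after deformylation.

2. Submit starting RNA, an aliquot from a fresh reaction and your purified strand. Expect shifts of zero, +38 and +28, respectively. That 10 Da drop is the signature, so do not let anyone annotate it as dimethylation, formylation or alkyne damage.

3. Run a small copper-catalysed click with biotin azide and look for a slower band on a gel. The +28 species remains reactive, so your labelling plan can stand.

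4. If doubt remains, request a nucleoside digest in positive mode. Have them extract m/z 296.13 for the final product, 324.13 for the formamide and 306.12 for the intact adduct. The product seems to absorb weakly at 260 nm and can co-elute with guanosine, so UV may show only a smaller adenosine peak. Compare any persistent 306.12 peak with N1, N6 and 2′-O standards by retention time, since those isomers are stable.

The pathway is inferred from masses, atomic substitutions and click reactivity in short RNAs. Neither its rate nor the responsible purification step is established, so search for all three forms if you change the cleanup. If you later switch to methyl or allyl, allow for a mixture even after a gel, because those convert only partly.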